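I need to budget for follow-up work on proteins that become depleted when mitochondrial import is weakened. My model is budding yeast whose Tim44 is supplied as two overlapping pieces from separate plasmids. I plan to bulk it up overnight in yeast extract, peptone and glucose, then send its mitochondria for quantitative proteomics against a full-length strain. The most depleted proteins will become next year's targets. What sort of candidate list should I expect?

Select for both plasmids at every stage, including the bulk culture, and harvest both marker-matched strains in log phase from glucose medium at 30°C. Under your current plan, the list could be misleadingly short. Intact Tim44 can reappear in one nonselective night, since survival does not specifically require the halves, and it could shrink the depletions you want to rank. Before shipping, immunoblot each preparation beside a full-length control with antibodies recognising both pieces and the whole protein. Discard split samples containing intact Tim44, and choose your targets from those that pass.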